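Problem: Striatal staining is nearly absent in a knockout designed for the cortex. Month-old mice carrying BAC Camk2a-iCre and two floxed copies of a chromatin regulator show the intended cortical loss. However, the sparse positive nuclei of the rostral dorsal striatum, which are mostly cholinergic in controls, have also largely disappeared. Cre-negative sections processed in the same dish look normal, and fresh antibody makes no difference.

This pattern arises when Cre deletes the gene in the cholinergic interneurons themselves. The line recombines in around 80% of them, so an efficiently excised gene can lose 80–90% of its positive nuclei without any cell death. Further adjustment of the stain will not help. Instead, co-stain for choline acetyltransferase (ChAT) and compare cell densities between genotypes in matched sections. Preserved ChAT density with missing nuclear protein indicates deletion in living cells. Efficiency varies by locus, so report your own counts, and confirm targeting with a ChAT-stained reporter cross.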